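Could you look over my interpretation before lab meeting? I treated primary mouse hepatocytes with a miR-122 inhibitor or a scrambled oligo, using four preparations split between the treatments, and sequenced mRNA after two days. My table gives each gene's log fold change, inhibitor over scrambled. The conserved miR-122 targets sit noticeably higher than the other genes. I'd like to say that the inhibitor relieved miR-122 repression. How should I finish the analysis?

Your reading is sound. High target values mislead when different genes are compared within one expression profile. There, a raised set does not mark an especially scarce miRNA, and may reflect features such as long, GC-poor 3′UTRs. Your values compare each gene with itself under scrambled treatment, so its baseline expression cancels. A rise is just what lost repression should produce.

Go ahead with the standard analysis.

1. Keep adequately expressed genes, and estimate fold changes with preparation included as a blocking factor.
2. Plot cumulative fold-change distributions for conserved miR-122 targets and for expressed targets of other families that lack miR-122 sites.
3. Test for an upward shift with a one-sided Wilcoxon rank sum test, and report the difference in medians.
4. Check selectivity by repeating this with random gene sets and unrelated families, leaving out shared targets.

If the rise is specific to miR-122 targets and consistent across preparations, say that the inhibitor relieved their repression. Your conclusion covers effects on mRNA levels, since sequencing will miss purely translational changes.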